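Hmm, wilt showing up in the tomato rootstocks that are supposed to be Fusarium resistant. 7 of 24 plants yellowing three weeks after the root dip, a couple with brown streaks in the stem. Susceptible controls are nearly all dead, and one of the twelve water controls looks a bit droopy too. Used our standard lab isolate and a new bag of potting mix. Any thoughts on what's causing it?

Most likely the root dip was harsh enough to partly overcome the resistance. The brown streaks suggest real vascular infection, but 17 of 24 plants standing while the susceptibles die means the resistance is still doing a lot. One droopy water control is too little to blame the mix yet.

- Heavy inoculum, very young seedlings or hard root trimming can all produce symptoms in resistant plants. Repeat at about one million conidia per mL, with a tenfold lower dose alongside, dipping for five minutes and growing at 25 to 28 °C.
- The isolate may not match the resistance. Check its race against the supplier's claim, since resistance to races 1 and 2 doesn't cover race 3, and crown and root rot resistance is separate. A full mismatch would usually hit most plants, so this fits best if the seven belong to one variety.
- The seed may be mixed or segregating, especially if it was saved from hybrids. Suspect this if the seven become as sick as the susceptibles while the rest stay clean, and try a fresh lot.
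- The mix may be waterlogged, salty or carrying Pythium, adding to the stress. Check drainage and conductivity, and compare it with your previous mix or a pasteurized batch.

The quickest check is to unpot and split the droopy control, a few yellowing plants and a healthy one. Browning that runs well up the stem points to wilt, rot confined near the crown suggests crown rot, and soft roots with a clean stem suggest the mix or watering. Plate surface-sterilized stem pieces from above the cotyledons on PDA or Komada's medium. Fusarium from the control's stem would suggest cross-contamination, so give controls their own trays and handle them first.

Keep the rest another two weeks, since resistant plants often grow out of early yellowing. If it progresses, test the isolate on Bonny Best, a race 1 resistant line, Walter and an I-3 line to confirm its race.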